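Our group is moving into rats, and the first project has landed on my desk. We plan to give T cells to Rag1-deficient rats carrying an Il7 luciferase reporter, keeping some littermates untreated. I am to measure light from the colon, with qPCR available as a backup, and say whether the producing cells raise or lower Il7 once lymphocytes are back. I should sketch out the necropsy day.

I can't treat qPCR as a stand-in for the camera. In Rag1-deficient C57BL/6 mice with commensal flora, transfer leaves a thinner colon wall, less reporter light and a slightly higher Il7/β-actin ratio. Even in mice, findings vary from lab to lab. The pattern isn't established in rats, so it is something for me to look for.

The essential thing is to get everything from each rat on one day. I'll image the removed colon first and save matching pieces for sections and RNA. The qPCR needs two validated references besides β-actin, which I'll discard if only its ratio climbs. The sections will give me six to eight thickness readings and Ki67 fractions from five to six crypts.

This can expose disagreement, but it cannot tell more transcript per cell from a shift in cell types. Summed light and an RNA ratio don't describe single cells even when they match. I'll present them side by side with the epithelial data, and request sorted producers before answering the per-cell question.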